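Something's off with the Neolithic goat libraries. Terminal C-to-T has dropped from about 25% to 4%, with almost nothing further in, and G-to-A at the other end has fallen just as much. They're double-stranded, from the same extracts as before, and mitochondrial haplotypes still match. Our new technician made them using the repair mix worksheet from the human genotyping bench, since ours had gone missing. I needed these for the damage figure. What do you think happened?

My best bet is that the genotyping repair mix contains uracil-DNA glycosylase (UDG), as FFPE repair mixes and PreCR do. It removes the uracils behind both C-to-T and G-to-A but works poorly at fragment ends, which would explain your remaining 4%. You have probably made partial UDG libraries by accident.

- Check the worksheet and the tubes used for UDG, UNG, USER or a damage repair cocktail.
- Plot CpG damage separately, for example with PMDtools. Deaminated methylcytosine becomes thymine and escapes UDG, so damage should persist at CpGs. Use nuclear reads, since mitochondria are essentially unmethylated.
- If there was no UDG, check the indexing polymerase. Standard Phusion and Q5 stall at uracil, so use Q5U or KAPA HiFi Uracil+.

For the figure, use the earlier libraries' reads if you have them. Otherwise, rebuild from the same extracts with only T4 polymerase and T4 polynucleotide kinase as the end repair enzymes, and include a blank. Around 10,000 mapped reads each will give a clear curve. If the extracts are gone, show the CpG plot and state the treatment.

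Keep the new libraries, as they should be good for genotyping once you trim two bases from each end. I'd also replace the missing worksheet before the next batch.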